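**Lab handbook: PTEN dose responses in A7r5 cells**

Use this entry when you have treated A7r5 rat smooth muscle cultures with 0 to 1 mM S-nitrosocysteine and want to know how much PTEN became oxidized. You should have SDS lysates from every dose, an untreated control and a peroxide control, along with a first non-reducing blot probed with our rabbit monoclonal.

Most people reach for oxidized/(oxidized + reduced). However, S-nitrosocysteine can produce oxidized PTEN that the antibody largely misses, making that ratio too low even when the peroxide control works.

1. Remove any excess alkylator, which would consume DTT, and divide every lysate into three.
2. Add vehicle, 20 mM ascorbate or 20 mM DTT for 30 minutes at 25°C in darkness, to test whether missing signal is recoverable.
3. Stop with non-reducing sample buffer containing 100 mM maleimide to block thiols. Run matched aliquots together.
4. Normalize each reduced band to its lane's total-protein stain. Never use summed PTEN, which itself drops with oxidation.
5. From the vehicle lanes, report **percent loss of reduced PTEN = 100 × (1 − treated/untreated)**. This matters most, because it does not require seeing the oxidized form.
6. Check that the DTT lanes stay level. A decline suggests protein loss, irreversible oxidation or incomplete reduction.
7. Compare reductants. Rescue by DTT without rescue by ascorbate favors a disulfide, provided your ascorbate works on a known S-nitrosothiol.

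The evidence comes from one antibody, and the formula is not calibrated to absolute occupancy. Repeat these checks whenever you change antibody or oxidant.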